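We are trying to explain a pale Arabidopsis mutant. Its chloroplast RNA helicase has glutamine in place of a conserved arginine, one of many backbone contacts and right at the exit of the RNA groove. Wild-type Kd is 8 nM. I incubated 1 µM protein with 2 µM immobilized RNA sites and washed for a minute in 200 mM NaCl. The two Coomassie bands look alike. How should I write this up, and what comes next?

A quick write-up would claim unchanged affinity, or blame the assay for missing an expected collapse. Neither follows. A long groove missing one outer contact can give this gel even when the plant is badly affected.

First, calculate occupancy from total protein P and sites R. With S = P + R + Kd, it equals [S − sqrt(S² − 4PR)]/(2P). You get 99% at 8 nM and 93% at 80 nM, which Coomassie will hardly distinguish.

Next, estimate wash survival as exp(−koff × t), assuming no rebinding. For an illustrative dissociation rate of 0.002 per second, 89% survives 60 seconds, and twice that rate leaves 79%. Your moderate salt need not expose a difference.

Normalize to input and write that binding persists under these conditions. Other groups' results with such mutants are inconsistent, so test this explanation by titrating both proteins against trace RNA in a gel shift, or measure their rates by biolayer interferometry. Finally, test known protein partners, since an exposed arginine may also contact one of them.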